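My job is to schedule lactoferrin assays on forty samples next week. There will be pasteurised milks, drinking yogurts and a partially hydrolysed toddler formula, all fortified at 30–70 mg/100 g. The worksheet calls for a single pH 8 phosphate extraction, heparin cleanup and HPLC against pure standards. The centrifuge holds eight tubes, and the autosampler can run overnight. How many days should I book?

Five centrifuge loads suggests two days, but that assumes one preparation works equally well on three different materials. Each material can keep back its own share of an analyte or hamper its capture, and clean standards give no warning. I can't time a procedure until I know that it recovers what is there.

Any lactoferrin left in my pellets or passing through the heparin would be reported as underfortification. Milk and yogurt often behave well in plain phosphate. For hydrolysed formula, labs report conflicting recoveries with no tested explanation, and I might miss half.

I'll give Monday to spiked and unspiked portions of each product, extracted twice in warm phosphate. Tuesday is reserved for anything recovering under 90%, which gets fresh pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. I won't screen the additives singly, as they appear to work best together, but I will spike again because that finding is one lab's. Everything is below 100 mg/100 g, so I should allow up to three extractions, or fifteen loads. I'll book all five days and start each product once its recovery passes.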